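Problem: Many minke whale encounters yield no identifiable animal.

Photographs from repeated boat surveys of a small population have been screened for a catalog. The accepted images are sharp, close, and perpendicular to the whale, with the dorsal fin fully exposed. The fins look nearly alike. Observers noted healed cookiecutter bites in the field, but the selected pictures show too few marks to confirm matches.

Restore every rejected frame that shows a readable feature, including angled, faraway, and partial shots. Healed bites are indentations that may stand out from ahead or behind, so a screen designed for fin outlines can remove the best evidence. Regrade body images on focus and contrast alone. Record angle and fin visibility in a separate fin grade, and never let it disqualify a scar image. Keep oblique views alongside perpendicular ones. No best angle has been established, so trace known scars through several surfacings to see where they stop being legible.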